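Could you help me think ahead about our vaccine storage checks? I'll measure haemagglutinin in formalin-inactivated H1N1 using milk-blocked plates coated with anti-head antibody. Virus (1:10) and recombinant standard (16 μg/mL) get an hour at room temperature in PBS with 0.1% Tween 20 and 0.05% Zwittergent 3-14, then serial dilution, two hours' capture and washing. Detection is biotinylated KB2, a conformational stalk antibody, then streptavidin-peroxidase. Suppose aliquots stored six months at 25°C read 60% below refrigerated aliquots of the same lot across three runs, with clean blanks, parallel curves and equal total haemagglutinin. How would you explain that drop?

A signal in this assay needs haemagglutinin that is captured by its head and still has a folded stalk for KB2 to bind. Equal total haemagglutinin argues against simple protein loss, while clean blanks, parallel curves and agreement across three runs support a real difference in reactive antigen.

Could the detergent have unfolded the stalk? Zwittergent 3-14 is routinely used at 1% to solubilise haemagglutinin for potency testing, twenty times your concentration, and Tween 20 is very mild. Both sets of aliquots and the standard also get the same hour of treatment, so any general effect on binding cancels. For such gentle handling to affect only the warm aliquots, their protein would already have to have been changed by storage.

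I would explain the drop as loss of native haemagglutinin structure during six months at 25°C, most likely in the stalk. The protein is still there, but only about 40% as much remains in the folded, KB2-reactive form as in the refrigerated vaccine.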